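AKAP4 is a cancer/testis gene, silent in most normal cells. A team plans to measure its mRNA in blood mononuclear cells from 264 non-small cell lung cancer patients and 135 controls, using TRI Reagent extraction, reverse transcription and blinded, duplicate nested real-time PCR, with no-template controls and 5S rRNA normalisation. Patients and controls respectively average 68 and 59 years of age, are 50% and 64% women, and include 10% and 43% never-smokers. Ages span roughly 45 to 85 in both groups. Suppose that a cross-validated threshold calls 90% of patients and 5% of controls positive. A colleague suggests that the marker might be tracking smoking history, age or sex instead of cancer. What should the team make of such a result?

The demographic explanation can be sized from the controls themselves. About seven of the 135 are positive. Roughly 77 controls have smoked, so even if every positive fell among them, only 9% of control smokers would be positive, against 90% of patients. Likewise, at most about 14% of the 49 control men could be positive. Age fares no better, because the ranges overlap and a nine-year difference in means leaves many older controls who test negative and many younger patients who test positive. These factors, including heavier smoking among patients, could shift the estimates somewhat, but cannot plausibly create an 85-point gap.

The reagents raise a second possibility. TRI Reagent can carry over genomic DNA, which nested PCR could amplify if the primers permit, and no-template controls would not reveal it. However, that DNA is present in both groups and would tend to blur their separation. AKAP4 is X-linked, so the larger share of women would, if anything, raise the control background. Junction-spanning primers or no-RT reactions would confirm that the signal is RNA.

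The remaining handling steps face the same test. Opening tubes between PCR rounds can spread amplicon, but blinded duplicates and no-template controls make contamination confined to patients unlikely. Collection tubes, cell separation and storage can alter cell composition or recovery of mRNA relative to the small, stable 5S rRNA. They would have to differ strongly and systematically between groups to produce this result, and nothing described suggests that they do.

The team should read the result as a strong association between blood-cell AKAP4 signal and lung cancer, with about 90% sensitivity and 95% specificity in this sample, which smoking, age and sex do not explain. Reporting results stratified by those variables would answer the colleague directly. Screening performance would still need measuring in an independent cohort of the intended population.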